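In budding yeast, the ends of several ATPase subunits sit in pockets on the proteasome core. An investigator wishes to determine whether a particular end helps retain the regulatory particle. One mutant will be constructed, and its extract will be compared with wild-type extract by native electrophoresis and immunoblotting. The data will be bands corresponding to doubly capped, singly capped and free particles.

Start with what sets band intensity. For simple binding, the occupied fraction of core ends is R/(R + Kd), where R is the free regulatory particle concentration and Kd is the dissociation constant. While R is well above Kd, weakening binding severalfold changes occupancy little. A challenge is therefore needed, and Nas6 supplies one by dissociating weakened proteasomes while sparing normal ones.

Next, the response reflects only the binding lost through mutation, which equals the tail's total contribution minus whatever the remnant supplies. Deleting one residue assumes that the remnant supplies almost nothing. That edit suffices to reveal Rpt3 and Rpt5, but Rpt2 responds only without its entire HbYX motif, and less strongly. Continued tyrosine contact is a possible, untested reason.

It follows that the single mutant should lack all three residues, which preserves viability and sufficient 26S. Prepare extracts with 1 mM ATP and 5 mM magnesium chloride, then add 0, 0.1 and 1 µM Nas6. Relative to untreated extract, fewer doubly capped particles and more free regulatory particle indicate a weakened interface, without measuring Kd.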